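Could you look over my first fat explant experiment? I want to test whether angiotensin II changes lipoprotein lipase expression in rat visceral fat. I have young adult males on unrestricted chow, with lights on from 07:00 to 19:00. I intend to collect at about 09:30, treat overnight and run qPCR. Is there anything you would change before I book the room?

Book it for 13:00. That matters more than anything else I would change, because the fat's condition at removal can decide what you see the next day. Perirenal fat taken six or twelve hours after the lights come on responds with a drop in lipoprotein lipase mRNA, whereas fat taken at lights-on does not, even from fed animals. The signaling enzyme phospholipase C β4 probably accounts for this. Your 09:30 is untested and too near lights-on for a negative to be convincing.

1. Keep food in every cage, including the holding cage, since fasting also blocks the effect.
2. Take the first rat at 13:00 and the others soon after, noting the times.
3. Use perirenal fat on its own, and freeze a little for checking that enzyme.
4. Give matched pieces vehicle or 1 µM hormone for 12-24 hours.
5. Express each rat's normalized result relative to its own vehicle.

The timing has only modest support, so first try a few rats at 07:00 and at 13:00 and compare their responses directly.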